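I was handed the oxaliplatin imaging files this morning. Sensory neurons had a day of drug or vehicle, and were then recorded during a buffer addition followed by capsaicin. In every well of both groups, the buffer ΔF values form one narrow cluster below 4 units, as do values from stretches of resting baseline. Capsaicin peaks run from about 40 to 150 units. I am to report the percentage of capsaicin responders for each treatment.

These numbers come from pipetting liquid onto living neurons, so each addition delivers a mechanical push along with whatever is dissolved in it. Oxaliplatin can make cells excitable enough to answer the push alone. When that happens, the buffer values grow a tail of real transients, their mean plus three standard deviations climbs toward a full response, and capsaicin responders get missed. I would then cap the cutoff at a fixed noise boundary and count buffer responders separately against it.

Do I have that tail? My buffer values stay below 4 units and match resting baseline, including in the drug wells. The control is measuring only noise. Cutoffs derived from it will be a few units, far below capsaicin peaks that start around 40, so a ceiling would change nothing.

I will use the ordinary calculation. For each well, I will take the mean buffer ΔF plus 3 SD, count the cells whose capsaicin ΔF exceeds it, and divide by the cells analyzed. Then I will compare those percentages between drug and vehicle.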